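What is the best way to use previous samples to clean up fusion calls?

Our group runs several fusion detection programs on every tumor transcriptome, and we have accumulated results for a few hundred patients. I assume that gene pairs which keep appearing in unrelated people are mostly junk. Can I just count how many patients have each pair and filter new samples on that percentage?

Yes, but count a patient only when several programs agree on the pair in one sample. Output volumes can differ more than tenfold between programs. With an "any hit" count, the loosest one can give a real driver the frequency of junk.

After normalizing names and ignoring partner order, record which programs support each call. Choose a vote threshold, such as two of three or three of seven, and apply it to past and new samples alike. This also removes many rare false calls that recurrence cannot catch. Then use:

frequency = patients meeting the vote threshold / patients analyzed

Start by cutting above 10%, as long as that is well clear of your commonest driver. Keep per-program percentages, and discount a program's vote wherever it alone finds a pair common.

Afterward, remove likely read-throughs (same strand, within 200 kb) and calls where no program has four reads. Spare known pathogenic pairs with two votes, and manually review those with one, along with event types few programs detect.

Evidence for these frequency rules is thin. Try them on held-out confirmed cases, with and without the known-pair exemption.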